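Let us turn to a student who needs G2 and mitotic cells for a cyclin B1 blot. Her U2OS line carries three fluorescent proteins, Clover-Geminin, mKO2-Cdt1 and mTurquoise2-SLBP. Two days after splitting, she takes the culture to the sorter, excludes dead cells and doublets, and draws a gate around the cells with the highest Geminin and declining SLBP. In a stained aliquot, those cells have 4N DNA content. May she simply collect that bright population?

She should collect it just as she has gated it. Some of you are hesitating because you remember that bright cells can mislead us with these reporters, so think about when that happens. It happens when you want G1 and reach for the Geminin-low cells with the most Cdt1 and SLBP. They look like excellent expressers, yet they are often quiescent or senescent, and they would fill your G1 tube with cells that divide late or never.

Now, which color is bright in her gate? It is Geminin. That reporter is destroyed in G1 and stays low in those resting cells, while it builds up through S and peaks in G2. The troublesome population lies at the opposite end of her axis. Her falling SLBP and 4N DNA content both agree with the ordinary reading.

So she sorts into chilled tubes, reruns a small sample to check purity, lyses the cells promptly and runs her blot. She has no reason to trim the bright cells from this gate.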